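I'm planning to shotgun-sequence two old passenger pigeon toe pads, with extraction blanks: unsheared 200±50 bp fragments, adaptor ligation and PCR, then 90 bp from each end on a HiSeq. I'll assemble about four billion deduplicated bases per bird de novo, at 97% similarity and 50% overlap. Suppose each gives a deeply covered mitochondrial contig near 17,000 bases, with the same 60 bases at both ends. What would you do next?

My first reading is that you have a complete circular mitochondrial genome from each bird. About 17,000 bases is right for a pigeon, and an assembler that travels all the way around a circle will often repeat its starting sequence at the end.

Could degraded DNA undermine that? If the fragments were so short that each pair amounted to a single 90-base read, you would lose the linking information between mates. But that mainly matters for crossing repeats longer than a read. Your 50% overlap requires only about 45 shared bases, and deep coverage supplies reads starting every few bases, so single reads can tile ordinary mitochondrial sequence. Fragments near 200 bp should give you useful pairs anyway. Besides, a failure to link reads would tend to leave several short contigs, whereas you have one of the expected length, with matching ends, independently in both birds.

So I would remove one copy of the 60-base overlap, join the ends, and rotate both sequences to the same start, such as tRNA-Phe. Then I'd map the reads back to polish the consensus, expecting reads to cross the join at ordinary depth, and see that the blanks are essentially free of pigeon sequence. After that, I'd annotate the 13 protein-coding genes, 22 tRNAs, two rRNAs and control region, and align the two birds. The circular reading holds.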